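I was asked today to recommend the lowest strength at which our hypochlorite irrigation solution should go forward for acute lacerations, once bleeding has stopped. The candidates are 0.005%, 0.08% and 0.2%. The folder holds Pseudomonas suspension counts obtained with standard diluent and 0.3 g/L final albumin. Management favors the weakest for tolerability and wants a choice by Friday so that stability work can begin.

I can't choose from these counts. Albumin alone probably spares chlorine that exudate's peptides would consume, so the weakest candidate could look excellent yet do nothing. Matching protein using albumin and erythrocytes could make me overshoot instead.

I'll retest with cells suspended in 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L salt, pH 7.2. One part meets one part 3 g/L albumin for two minutes, then eight parts product. Counts neutralized at 1, 5 and 15 minutes will guide my choice. This substitute is only lightly validated, so I'll confirm in equally diluted acute exudate.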